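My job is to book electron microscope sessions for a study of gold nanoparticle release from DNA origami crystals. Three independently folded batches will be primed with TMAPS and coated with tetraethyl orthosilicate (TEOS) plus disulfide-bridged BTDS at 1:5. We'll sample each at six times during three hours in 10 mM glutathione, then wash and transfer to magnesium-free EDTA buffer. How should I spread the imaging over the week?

False replication is the obvious worry, but separate foldings take care of it. What the whole timetable assumes, though, is that a material grown from a mixture will behave like its main ingredient. When ingredients deposit at different rates, that can fail, probably because the earliest to react forms a skeleton that holds regardless of what arrives later.

In our coating, TEOS would make the skeleton, and the cleavable BTDS would be the latecomer. I could spend the week on eighteen samples of intact lattice and report that the gold resists release, when the shell was never able to open. Replicates would only repeat the error.

A fivefold excess of BTDS doesn't ensure degradability while TEOS is present. Not every lab finds this, so my first booking will be a pilot comparing the blend with a TEOS-free coating. BTDS alone grows slowly and needs a large dose. I'll prime 40 µL of crystals at 30 nM monomers for 30 minutes at 4°C, add 1.9 µL of undiluted BTDS, allow eight hours of stepwise warming, and shake overnight.

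Day two goes to three hours with or without fresh glutathione, a wash, and at least three hours in EDTA buffer, alongside bare and TEOS-coated controls. On day three I'll image. Once a coating protects unreduced crystals and lets reduced ones disintegrate, I'll book one session per batch, each covering all six times.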